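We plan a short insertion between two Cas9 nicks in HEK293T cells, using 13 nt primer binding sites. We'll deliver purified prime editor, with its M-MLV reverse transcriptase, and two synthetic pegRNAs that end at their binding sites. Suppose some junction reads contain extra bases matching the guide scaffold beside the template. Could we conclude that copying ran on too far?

Best answer: Extra RNA-derived bases at a nick-primed junction can also mean that copying began in the wrong place. That takes a competing site which attracts the enzyme, plus tolerance of a mismatched primer. LINE-1 ORF2p probably has both when given a polyadenylated RNA. With a 13 nt site, about half of its first-strand junctions can be faulty, and lengthening to around 30 nt helps.

Your RNAs stop at their binding sites, so there is no tail to start on and nothing beyond the site to copy in. The scaffold lies at the opposite end of the template, where synthesis finishes.

So yes, take the usual reading. Score those reads as scaffold read-through, a familiar prime-editing by-product, report them apart from precise edits, and keep your 13 nt sites.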